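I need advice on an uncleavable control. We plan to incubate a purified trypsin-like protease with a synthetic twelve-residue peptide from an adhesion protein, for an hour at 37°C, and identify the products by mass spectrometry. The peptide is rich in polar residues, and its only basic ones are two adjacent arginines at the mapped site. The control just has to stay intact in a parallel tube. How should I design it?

Solubility is the common worry when charges are removed, but so short and polar a peptide should give little trouble.

Your request resembles a riskier one, in which a molecule is altered, passes a simple test, and is assumed to do everything else as before. In a knock-in mouse, an adhesion protein with alanines at both positions can look normal and yet fail to maintain the gut barrier. There I would change only the arginine before the cut, and judge the animal against substrate and protease knockouts.

But a hidden failure needs some further task to fail at, and your peptide has none. Staying intact is its entire function, and the spectrometer observes that directly. Replace both arginines with alanine, leaving the enzyme no basic residue to cut after. Keep the other residues and termini the same, and run it beside the original at equal concentration.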